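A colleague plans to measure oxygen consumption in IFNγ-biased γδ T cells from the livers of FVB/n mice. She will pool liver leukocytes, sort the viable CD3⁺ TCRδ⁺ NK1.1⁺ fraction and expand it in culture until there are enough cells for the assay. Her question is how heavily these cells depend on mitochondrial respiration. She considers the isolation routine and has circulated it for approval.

Find out which cytokines the gated cells make before putting any into culture. Treat a trial liver preparation with PMA, ionomycin and brefeldin A for three hours, then co-stain for IFNγ, IL-17A, CD27 and NK1.1. Run unstimulated, fluorescence-minus-one and C57BL/6J controls alongside. Taking total γδ T cells as the baseline, accept a marker only when selecting on it raises the share of IFNγ producers and lowers that of IL-17A producers.

The concern comes from lung and lymph nodes. There, in young adult females from one FVB/n colony, NK1.1 staining is stronger on the CD27⁻ subset that leans toward IL-17, opposite to the C57BL/6J pattern. Whether liver follows suit is an open question. If it does, she would probably seed her cultures with IL-17-biased cells and assign their metabolism to the other subset.

Should only CD27 meet the standard, it becomes a sensible candidate, with purity and yield still to be measured. In that event, approve a trial CD27⁺ sort with the NK1.1 requirement removed.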